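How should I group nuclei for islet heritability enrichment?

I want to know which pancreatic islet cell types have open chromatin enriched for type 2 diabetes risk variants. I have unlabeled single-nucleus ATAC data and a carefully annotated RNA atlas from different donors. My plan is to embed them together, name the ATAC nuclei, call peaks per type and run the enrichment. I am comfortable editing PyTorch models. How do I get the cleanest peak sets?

Most people would first add a classifier to the latent layer so that the atlas labels push the types apart. That can tidy the RNA clusters, but it seldom labels ATAC nuclei better, and in GLUE it tends to do worse even on shared types. Beta nuclei mislabeled as delta could then lend their peaks, and their enrichment, to the wrong type.

I would run ordinary unsupervised GLUE on counts with its peak–gene graph. Once training ends, fit a 30-nearest-neighbor classifier to the RNA coordinates, predict the ATAC labels and call peaks from those groups.

With no ATAC annotations, stop there, because you cannot tell whether a modification helps. If you later obtain independent annotations, try adding λ × RNA cross-entropy to the loss, against a λ = 0 control with the same seeds and readout. Tune and test on different donors, and require mean recall across shared types to rise by more than it varies between runs. Supervision does suit some methods, such as scDML, but that benefit should not be assumed for yours.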